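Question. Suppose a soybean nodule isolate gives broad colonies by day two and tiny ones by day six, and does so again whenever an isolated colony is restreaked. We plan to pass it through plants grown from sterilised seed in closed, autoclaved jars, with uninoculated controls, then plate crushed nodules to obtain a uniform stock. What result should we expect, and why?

Model answer. Contamination during plant growth is the usual fear, but the closed sterile jars and controls address it.

The weaker assumption is that each discrete object represents one individual. Where units crowd together, a count of one says little about what is inside. Microscopists meet this when a tagged protein collects in one large spot, which still counts as one after an inhibitor has reduced its contents. Here the objects are colonies and nodules, and either may contain two kinds of bacterium. Both colony types may well return, inviting the mistaken verdict that a purified strain is dimorphic.

Their return would establish no such thing. Different organisms can stay associated through streaking, probably as clumps, and share a nodule even when one cannot nodulate. To obtain the stock, suspend a colony in buffer with dilute sodium deoxycholate, checking against a detergent-free control that both types survive. Vortex at maximum speed for five minutes, dilution-plate and incubate for at least a week. Pick several of each type, and stock separately those that breed true with reproducible fingerprints.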